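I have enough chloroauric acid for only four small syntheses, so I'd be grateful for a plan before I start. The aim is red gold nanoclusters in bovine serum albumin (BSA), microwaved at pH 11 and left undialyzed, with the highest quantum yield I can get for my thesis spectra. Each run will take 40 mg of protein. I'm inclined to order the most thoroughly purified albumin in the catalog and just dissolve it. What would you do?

That instinct will lead you to fatty-acid-free BSA, which needs one addition to do its best. With Sigma-Aldrich's defatted ≥98% protein, six equivalents of palmitic acid increase the quantum yield of these clusters by about a quarter. Without an additive I would choose their non-defatted ≥98%. Avoid economizing on the non-defatted ≥96%, which comes in some 30% below that.

Use deoxygenated deionized water. Combine 1 mL each of 40 mg/mL BSA and 10 mM chloroauric acid under vigorous stirring for 90 seconds. Follow with 0.2 mL of 1 M NaOH and stir for the same time again. Heat for 10 seconds at 150 W, allow 20 minutes at room temperature, and refrigerate at 4 °C. Take your spectra on the fourth day at 1 mg/mL protein, exciting at 280 nm and referencing the 650 nm band to tryptophan (0.12).

You needn't spend gold on screening. Run all four with defatted ≥98% BSA, mixing 62 µL of ethanolic palmitic acid (15 mg/mL) into each protein portion before you begin.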